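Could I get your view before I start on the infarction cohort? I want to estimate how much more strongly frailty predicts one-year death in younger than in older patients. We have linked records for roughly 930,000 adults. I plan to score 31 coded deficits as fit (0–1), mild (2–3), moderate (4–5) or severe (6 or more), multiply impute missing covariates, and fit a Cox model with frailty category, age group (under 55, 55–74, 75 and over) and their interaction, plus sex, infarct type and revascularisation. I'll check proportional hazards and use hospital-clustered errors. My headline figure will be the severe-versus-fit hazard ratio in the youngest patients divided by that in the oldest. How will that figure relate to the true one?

It should land close to the true ratio for those groups. Could the banding itself create the interaction? Your question is defined by these bands, so other cut-points would simply estimate a somewhat different contrast. Distortion would need severe and fit patients to differ within bands, and to do so very unequally across ages. Severe patients will be a little older within each band, but that raises both hazard ratios and partly cancels on division. What remains probably shrinks your ratio slightly, since the age gap should count for more among the oldest. Young, severely frail patients will be your scarcest group, but 930,000 records should supply enough deaths. I'd go ahead.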